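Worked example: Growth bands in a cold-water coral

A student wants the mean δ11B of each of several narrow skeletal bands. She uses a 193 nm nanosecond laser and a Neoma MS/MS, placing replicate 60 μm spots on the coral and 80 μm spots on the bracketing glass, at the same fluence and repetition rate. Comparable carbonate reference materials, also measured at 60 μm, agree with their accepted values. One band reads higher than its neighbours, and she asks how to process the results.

Use the normal glass-bracketing calculation and interpret the band means within their uncertainties. Subtract the gas background, divide each sample's 11B/10B by the mean ratio of the adjacent glass analyses, and convert to δ11B using the accepted composition of the glass. Then compare bands using their replicate spots.

Unequal beams deserve a moment's attention because, on this equipment, carbonate values tend to rise when the sample beam is the larger of the two. The student's is the smaller. Her area ratio is (60/80)², or about 0.56, which lies in the range where no resolvable beam-size bias is expected. That expectation rests on limited evidence, but her carbonate references confirm accuracy at the settings she actually used. The high band therefore needs neither correction nor remeasurement on this account.

Smaller spots do yield less boron and poorer precision, which her error bars should reflect. Matching diameters remains a sensible default when planning a session. For these data, she can report the band as isotopically heavier if its difference exceeds the combined uncertainty.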